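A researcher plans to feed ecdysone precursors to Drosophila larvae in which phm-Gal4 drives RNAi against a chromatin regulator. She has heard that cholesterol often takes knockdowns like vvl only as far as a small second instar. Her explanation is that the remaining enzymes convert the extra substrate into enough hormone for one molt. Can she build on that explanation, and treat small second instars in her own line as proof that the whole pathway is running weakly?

The essential step is to judge each precursor against ecdysone at the third instar. Broadly weakened larvae do mostly reach a small second instar on cholesterol or 7-dehydrocholesterol, although some reach it without either. Residual activity is the likely reason, but it is not established, and uptake, stability or altered sterol handling could also shape the response. Small second instars therefore cannot prove her diagnosis. The following procedure is workable whichever explanation holds.

First, prepare pastes of 30 mg dry yeast, 57 µl water and 3 µl ethanol. Leave one plain, and supplement the others with cholesterol (45 µg), 7-dehydrocholesterol (200 µg) or ecdysone (100 µg). If available, include 5β-ketodiol (450 µg) and 5β-ketotriol (280 µg).

Second, rear knockdown and control larvae at 25°C, with 30 on each replicate humidified apple juice agar plate. Include npc1a knockdown to verify the cholesterol paste.

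Third, record stage and size on day 5, and keep watching the cholesterol groups. Resolve any failure of ecdysone rescue or of the positive control before going on.

Fourth, compare third-instar fractions against replicate variation. The ratio (precursor − vehicle)/(ecdysone − vehicle) is a useful first summary, with values near one indicating ecdysone-like rescue, though it has no validated cutoff.

Normal development on cholesterol suggests a supply defect. A jump between compounds points to a limiting step between them, as with mld, while gradual improvement fits broad weakening, as with vvl and kni. These patterns need checking for a new gene, and the doses are unequal. Before attributing a gradient to pathway-wide loss, repeat the feeding at matched doses and measure biosynthetic enzyme transcripts. Use 10–15 third-instar ring glands per sample, delaying RNAi until the second instar with temperature-sensitive Gal80.

She should record small second instars as partial compensation, and base her diagnosis on third-instar rescue and these follow-up measurements.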